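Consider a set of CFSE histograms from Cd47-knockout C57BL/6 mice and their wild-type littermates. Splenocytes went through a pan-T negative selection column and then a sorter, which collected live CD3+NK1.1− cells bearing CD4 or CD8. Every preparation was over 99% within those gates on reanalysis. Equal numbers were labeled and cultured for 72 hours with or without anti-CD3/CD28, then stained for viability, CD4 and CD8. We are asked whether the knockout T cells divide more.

Most people would gate the live CD4 and CD8 cells and compare their dye dilution directly, and here that is correct.

Recall when you would need more. Cocktails that remove NK cells through CD49b, CD11b and B220 leave behind immature NK cells lacking those markers. CD47-deficient spleens hold more of them, and they divide in anti-CD3/CD28 cultures, particularly when they come from knockouts. If the column product goes straight into wells, equal counts can conceal unequal mixtures. That is the reason to stain CD3, CD4, CD8 and NK1.1 in both genotypes at isolation and harvest.

These cells, however, were sorted for T-cell markers with NK1.1 excluded, and reanalysis confirmed every preparation. The NK cells were removed before culture began, so equal counts really did mean equal T-cell numbers. We can proceed in the ordinary way.

First, gate live singlets, keeping the scatter gate wide enough to include blasts, and separate CD4 from CD8 cells.

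Second, locate the undivided peak using each mouse's unstimulated well. Call that generation zero, and assign each successive halving of fluorescence to the next generation.

Third, count the events in each generation i and divide by 2 to the power i. This converts daughters back into the number of starting cells they represent.

Fourth, add those precursor numbers for generations one and above, and divide by the sum over all generations. You now have the fraction of recovered precursors that divided. For the average number of divisions, multiply each precursor number by i, add the products and divide by the same sum.

Finally, average replicate wells within each mouse, and compare genotypes for each subset with the mouse as the experimental unit. Report the difference with its confidence interval. You can read it as a difference in T-cell division, with no further purification or seeding adjustment.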